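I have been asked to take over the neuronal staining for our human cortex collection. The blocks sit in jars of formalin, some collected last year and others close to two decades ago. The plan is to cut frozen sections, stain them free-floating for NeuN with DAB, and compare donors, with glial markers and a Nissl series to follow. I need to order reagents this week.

The order that matters most is the primary antibody. My habit would be to buy a popular rabbit monoclonal, but neither reputation nor clonality tells me whether it recognizes NeuN after years in formalin. I need performance in tissue as old as ours. Abcam's rabbit ab177487 works at a year but can be nearly blank from five onward, which would look like neuronal loss. Their mouse ab104224 can still show neurons at twenty, so I will order that.

I will pilot it at 1:5,000 for 18 hours at room temperature, after 20 minutes of pH 6.0 citrate retrieval in a boiling water bath. Our oldest and newest blocks go first, since experience varies between labs. If only the old one is blank, I will look for neurons with cresyl violet and try another antibody.

Even successful staining leaves a bias. NeuN, Iba1 and Nissl tend to fade with storage, while GFAP can darken, so no single correction will do. I will match donors on fixation years or include duration in each stain's model.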